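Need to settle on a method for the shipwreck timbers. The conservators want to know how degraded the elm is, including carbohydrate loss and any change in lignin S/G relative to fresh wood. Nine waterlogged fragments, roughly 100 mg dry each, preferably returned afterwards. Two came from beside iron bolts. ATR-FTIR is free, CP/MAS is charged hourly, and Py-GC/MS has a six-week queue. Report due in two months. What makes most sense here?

I'd screen all nine by ATR-FTIR, then use CP/MAS for the main results. It shows carbohydrate loss and lignin changes together, and you get the material back. Ask first whether the conservators will accept it dried and powdered.

Freeze-dry the samples, weighing before and after, since maximum water content is a degradation index conservators know well. Take three FTIR spectra each and compare the 1370 and 1730 cm⁻¹ bands with lignin at 1505.

For CP/MAS, run sound elm and the seven fragments away from the bolts, or four spanning the range if money is tight. Start with 50 to 80 mg in a 4 mm rotor, a 1 to 2 ms contact and a 2 to 3 s delay, allowing 2 to 4 hours each. Compare the carbohydrate signals with lignin at 140 to 160 ppm. Iron can broaden and suppress signals, so rely on FTIR for the bolt pair unless a short trial looks normal.

For S/G, fit peaks at 153 ppm (S) and 148.5 and 146.5 ppm (G), varying only amplitudes between samples. Subtracting a softwood spectrum can read low, probably by removing real S signal. Fitting may not always do better, so check your sound elm value against pyrolysis.

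Report NMR S/G as apparent, because ether cleavage moves syringyl intensity from 153 to about 148 ppm and mimics syringyl loss. To check it, join the pyrolysis queue now with about 1 mg each, if permitted, from the bolt pair, two others and the reference. Draft the report from the spectroscopy so a late result can't hold it up.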